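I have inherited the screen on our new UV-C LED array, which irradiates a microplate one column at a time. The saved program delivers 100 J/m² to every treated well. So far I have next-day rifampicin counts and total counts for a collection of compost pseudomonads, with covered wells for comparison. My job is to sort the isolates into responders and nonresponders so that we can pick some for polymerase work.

Changing the light source doesn't change the fact that dead cells leave no mutants. A sensitive isolate could be nearly wiped out, refill its well overnight, and look unresponsive despite carrying several Pol V operons. Rerunning the saved program would only repeat that bias. I'll keep the clear positives and mark the rest inconclusive.

The real fix is to program columns for 0, 2, 5, 10, 20 and 100 J/m². I'll spread independent mid-exponential cultures across them, matching medium, density and fill height, with Pol V-positive and Pol V-negative controls throughout. Each well gets sampled for survival straight away, before overnight recovery in the dark.

Then I'll calculate resistant cells per viable cell, divide each dose's median by the covered wells' median, and use rank tests adjusted for multiple comparisons. If 2 J/m² works best or remains very lethal, I'll add shorter exposures.

The evidence for these doses is slim and may not transfer exactly to LEDs, so I'll check delivery with a radiometer. Nothing gets labelled "not detected" without low doses that it survives well.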